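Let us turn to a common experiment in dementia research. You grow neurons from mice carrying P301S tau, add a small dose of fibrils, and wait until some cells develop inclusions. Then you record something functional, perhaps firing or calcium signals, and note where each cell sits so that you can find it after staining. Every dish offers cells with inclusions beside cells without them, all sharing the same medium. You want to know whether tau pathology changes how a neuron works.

Test those neighbours against unseeded tau-expressing cultures before you call them healthy. The customary detergent extraction can remove widespread diffuse and punctate AT8 staining caused by seeding. If a fraction f of your controls is equally impaired, you measure just (1 − f) times the real effect.

Begin with a pilot of seeded and unseeded mutant cultures. Fix in 4% paraformaldehyde with no detergent, permeabilise afterwards, and label with AT8 and a neuronal marker. If negative cells are scarce, reduce the dose or incubation. Failing that, unseeded cultures become your reference, although they cannot establish cell autonomy.

Next, measure function in four groups: mutant and wild-type, each with and without seeds.

Now the pilot decides your stain. Was AT8 high regardless of seeding, as can happen with viral overexpression? Then score inclusions blind as present or absent using MC1, pFTAA or extraction, with no early-pathology class. Did AT8 distinguish the cultures? Then stain your recorded coverslips unextracted, and extract sisters to confirm insoluble aggregates.

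Image somata and neurites sensitively, add a shorter exposure for bright inclusions, and hold settings constant across conditions.

On the unextracted AT8 route, take thresholds for somatic intensity, neuritic intensity and puncta density from identically processed unseeded mutant neurons. Their 95th to 99th percentiles are an unvalidated starting point. Blind to function, call dense somatic aggregates inclusions, and call diffuse or punctate signal above baseline without inclusions early pathology. An apparently unaffected cell stays within baseline everywhere you can trace it, including any recorded neurite. Also plot function against continuous AT8 burden.

On either route, compare classes within coverslips, vary your thresholds, and ask whether negative neighbours behave like unseeded mutant cells. A deficit could mean missed pathology or network effects.

Remember that support for this staining pattern is limited, its link to dysfunction is correlational, and laboratories report mixed results. Check both staining and function in your own dishes.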